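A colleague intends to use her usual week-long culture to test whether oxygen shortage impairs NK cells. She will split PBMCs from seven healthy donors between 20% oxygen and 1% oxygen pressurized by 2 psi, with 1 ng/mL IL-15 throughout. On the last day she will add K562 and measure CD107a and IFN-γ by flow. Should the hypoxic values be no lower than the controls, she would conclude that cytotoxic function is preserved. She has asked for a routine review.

This schedule will produce reassurance while missing the suppression. Hypoxia lowers both markers on day 3, but after a week CD107a is equal and IFN-γ is higher than in controls. Her proposed conclusion also goes beyond the assay, because enriched NK cells cultured in hypoxia still kill poorly on day 7, when their degranulation appears normal. She should move the whole-PBMC challenge to day 3, compare background-subtracted responses within each donor, and measure K562 death directly before saying anything about cytotoxic function.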